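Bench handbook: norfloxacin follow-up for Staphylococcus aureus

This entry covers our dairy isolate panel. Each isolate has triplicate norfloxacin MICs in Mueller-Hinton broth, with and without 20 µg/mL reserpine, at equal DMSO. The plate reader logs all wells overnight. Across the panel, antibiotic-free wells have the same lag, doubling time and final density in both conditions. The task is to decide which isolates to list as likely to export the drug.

Most people would simply compare the two MICs, and that is correct here.

1. Look at the antibiotic-free curves. Reserpine can mimic efflux inhibition when it slows growth by itself, as 20 µg/mL does in Mycoplasma hyopneumoniae. This panel's curves match, so keep the dose.
2. Divide each MIC without reserpine by its partner with reserpine to measure the shift.
3. List isolates with a consistent ratio of at least four, because twofold differences are ordinary assay variation.
4. Write "consistent with efflux," since reserpine acts on several kinds of pump.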